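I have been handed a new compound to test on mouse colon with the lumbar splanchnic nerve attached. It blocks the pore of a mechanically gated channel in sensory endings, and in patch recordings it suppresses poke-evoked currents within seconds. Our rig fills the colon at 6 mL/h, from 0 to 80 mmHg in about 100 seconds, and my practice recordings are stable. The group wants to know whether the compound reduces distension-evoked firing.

Is that stimulus enough? It could mislead me if I were testing an inhibitor of peptide release, because brief ramps evoke firing with no detectable substance P component. I would then need about 10 minutes of filling to 120 mmHg. But this compound blocks the transducer itself, which works as soon as the wall stretches, so our usual ramp suits it. I will record stable baseline ramps, apply compound or vehicle in separate preparations, and repeat the ramp. Then I will compare firing as a percentage of baseline and check that compliance is unchanged.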